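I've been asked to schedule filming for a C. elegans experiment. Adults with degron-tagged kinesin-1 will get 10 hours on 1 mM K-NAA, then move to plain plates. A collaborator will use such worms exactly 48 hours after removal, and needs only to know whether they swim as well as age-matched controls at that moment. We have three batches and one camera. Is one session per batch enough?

A lone measurement after washout makes me pause. Behaviour can trail protein loss, and the shortage can outlast treatment, so one point can't distinguish a defect that lingered from one that arrived late. With this pulse, swimming is typically near normal at removal and deteriorates afterwards, while crawling improves.

That may well happen in these worms, but it would only mislead me if I were describing recovery or inferring one time from another. I'm measuring the very behaviour that my collaborator needs, at the hour it's needed. Whatever route swimming takes to get there, the answer is the same.

One session per batch will do. I'll stagger the batches to share the camera, film each with its controls at 48 hours, and report the difference with its uncertainty.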